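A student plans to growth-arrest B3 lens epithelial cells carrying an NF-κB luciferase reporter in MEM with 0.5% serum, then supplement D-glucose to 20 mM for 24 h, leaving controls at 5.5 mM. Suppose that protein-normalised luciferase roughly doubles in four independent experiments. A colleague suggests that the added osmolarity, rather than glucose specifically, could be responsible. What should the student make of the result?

The colleague's suggestion depends on how large the osmotic change is. Going from 5.5 to 20 mM glucose adds about 14.5 mOsm/L to a medium of roughly 290 mOsm/L, a rise of 5%. Hypertonicity can activate NF-κB, but that generally takes much larger increases, of the order of 100 mOsm/L or more. Glucose also enters these cells through transporters, which reduces the gradient, and cells correct small volume changes early in a 24 h exposure. The added osmolarity is therefore unlikely to double reporter output.

Glucose availability, by contrast, rises almost fourfold. This can increase oxidant production and flux through aldose reductase, both plausible routes to NF-κB activation in lens cells. Any stress from sorbitol accumulating inside the cells would itself be a consequence of glucose metabolism. A group given 14.5 mM mannitol would document the distinction for publication, and should stay close to the control.

The student should read the result as a reproducible, roughly twofold increase in NF-κB reporter activity, very probably caused by glucose itself.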